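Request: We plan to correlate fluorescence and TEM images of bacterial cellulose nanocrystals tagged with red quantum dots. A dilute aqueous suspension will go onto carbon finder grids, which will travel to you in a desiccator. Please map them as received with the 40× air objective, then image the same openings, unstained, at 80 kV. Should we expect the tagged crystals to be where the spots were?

Reply: Electrons can ruin fluorescence, but that costs you nothing with the light microscopy coming first.

Whenever objects are identified by location in two instruments, I look for an intervening step that could shift them. Evaporation is the common one, because departing water hauls loose particles around and packs them together. GFP-labeled crystals, which are imaged wet to keep them bright, lose their correspondence in this way unless they are first set in about 1% gelatin.

That requires liquid to leave after the first image, and your grids will already be dry when we map them. Any rearrangement will be over, and both microscopes will see its outcome.

So yes, expect the patterns to agree, although TEM may resolve some spots into several crystals. Send the grids as planned. We'll record the landmarks, choose spots away from the bars, and relocate them directly.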